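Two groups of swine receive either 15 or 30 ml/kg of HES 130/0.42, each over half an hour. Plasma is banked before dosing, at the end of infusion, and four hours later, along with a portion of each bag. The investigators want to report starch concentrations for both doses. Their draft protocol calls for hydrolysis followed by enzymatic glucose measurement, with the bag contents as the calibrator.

Circulating HES has undergone most of its rise in degree of substitution (DS) by the time a half-hour infusion finishes.

**1. What does this mean for the draft protocol?**

Both post-infusion results will be too low, because the enzyme overlooks substituted glucose and the calibrator contains proportionally less of it. A total-glucose assay should come out approximately 15–30% higher at either time.

**2. Would stable DS between those samples justify the original plan?**

It would not, since both can differ substantially from the bag. For each dose, compare the bag with the first sample, and only then examine subsequent change. Seeing the onset would require draws during infusion.

**3. Which measurements give the concentrations they need?**

Treat plasma and bag standards alike with hot alkali, ethanol precipitation, acid hydrolysis, and neutralization. Measure unsubstituted glucose (U) enzymatically and total glucose (T) with o-toluidine. Take every HES concentration from the o-toluidine standard curve, and calculate DS = 1 − U/T. Verify assay agreement with chilled pre-dose plasma, spiked and processed immediately. Evidence on dose effects is sparse, so measure each group's gap.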